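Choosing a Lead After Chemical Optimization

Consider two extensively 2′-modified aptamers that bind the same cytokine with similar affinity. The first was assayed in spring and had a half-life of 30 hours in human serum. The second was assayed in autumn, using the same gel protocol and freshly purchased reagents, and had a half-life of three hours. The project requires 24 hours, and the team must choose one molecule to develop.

Discarding the second aptamer could mean losing the better molecule. Nuclease activity varies enough among human sera to shift a half-life more than tenfold. A reactive serum can destroy even an approved drug's oligonucleotide on a scale of minutes, while a mild one makes unequal molecules look equally durable.

A sound comparison uses three or more independent sera, neither mixed together nor heat-inactivated. Both candidates are incubated in each at 37 °C beside a clinically validated reference, such as the pegaptanib oligonucleotide. Concentration, serum fraction, PEG status and, ideally, end protection are matched.

Samples are quenched at 0, 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. The full-length fraction on a denaturing gel is fitted to exp(−kt), giving a half-life of 0.693/k, which is divided by the reference's in the same serum.

A candidate advances if it at least equals the reference in reactive serum, lasts long enough in ordinary sera and retains binding. This criterion has not been validated, so narrow margins call for independent repeats.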